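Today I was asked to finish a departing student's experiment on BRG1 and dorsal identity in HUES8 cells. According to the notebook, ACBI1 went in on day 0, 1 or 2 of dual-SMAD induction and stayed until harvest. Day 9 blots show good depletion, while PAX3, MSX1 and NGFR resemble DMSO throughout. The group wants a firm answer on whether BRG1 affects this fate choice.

An endpoint fate can depend on the state of cells when the cue arrived, and every one of these cultures met the cue with BRG1 intact. The harvest blots therefore can't make this a convincing negative. Whether leftover protein or lagging chromatin is responsible remains unsettled, but either calls for earlier dosing.

My key arm will receive 0.5 µM ACBI1 a full day before induction, still in pluripotency medium, and daily thereafter. I won't shorten that lead, since shorter ones are untested. Sister wells must show BRG1 loss with OCT4 and NANOG preserved at plating.

Beside it I'll run DMSO and repeat the late starts. I'll also withdraw drug from pretreated wells on each of days 0 through 3, looking for BRG1 to return within a day. I expect crest to need dosing until about day 2, and dorsal transcripts less, though this line may differ.

I'll read PAX3 and MSX1 by qPCR and gate NGFR jointly with SOX2 and PAX6. Any effect needs confirmation by SMARCA4 knockdown, because ACBI1 has other targets.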